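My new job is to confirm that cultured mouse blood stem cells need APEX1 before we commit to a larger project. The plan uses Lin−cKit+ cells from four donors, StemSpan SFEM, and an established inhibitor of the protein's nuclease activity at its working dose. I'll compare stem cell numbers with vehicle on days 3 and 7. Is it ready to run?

One function blocked and one growth measurement: that arrangement can miss a requirement if something else does the same work. APEX1 in SFEM makes me pause, too. Its redox activity supports interferon-response genes, and the inflammatory cytokines of differentiating, albumin-fed cultures probably fill in when that is inhibited. For a redox inhibitor, I'd need polyvinyl alcohol medium to see the defect.

But concealment needs a replacement for the particular function lost, and my compound targets the nuclease, which repairs DNA. Inhibiting that impairs expansion in both media, so SFEM evidently offers no adequate replacement.

I'll run it unchanged. Each donor's cells get split between vehicle and inhibitor in SFEM, with drug renewed at every feed. I'll record absolute stem cell counts on both days, and I expect fewer in the treated wells by day 7.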